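Screens of wall-digesting enzymes are meant to find the best killers of bacteria. Yet a candidate that fails in near-neutral Tris buffer can, for unexplained reasons, succeed when the buffer is slightly more alkaline. Retesting in the original buffer merely confirms the mistake. Repetition cannot expose a fixed condition that suits candidates unequally.

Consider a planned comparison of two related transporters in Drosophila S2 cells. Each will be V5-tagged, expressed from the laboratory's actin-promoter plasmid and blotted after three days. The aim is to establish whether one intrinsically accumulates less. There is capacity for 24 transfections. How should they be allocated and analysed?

The transporters are the candidates, and the plasmid is their buffer. Twelve replicates of each could give a precise estimate of a handicap imposed by the construct, which would then be credited to the protein.

In mammalian cells, a common vector can limit one coding sequence far more than a related one, and another backbone can erase the difference. The 5′ untranslated region may be why. In fly cells this is only a suspicion, which the allocation should test. Add a vector with a different 5′ untranslated region, leaving tags and start-codon context alone. Run both transporters in both vectors, from two plasmid preparations, on three days, making 24 transfections. Test the protein-by-vector interaction on log signals normalized to loading. An interaction means that relative expression depends on the construct, whereas a steady gap makes an intrinsic cause more plausible.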